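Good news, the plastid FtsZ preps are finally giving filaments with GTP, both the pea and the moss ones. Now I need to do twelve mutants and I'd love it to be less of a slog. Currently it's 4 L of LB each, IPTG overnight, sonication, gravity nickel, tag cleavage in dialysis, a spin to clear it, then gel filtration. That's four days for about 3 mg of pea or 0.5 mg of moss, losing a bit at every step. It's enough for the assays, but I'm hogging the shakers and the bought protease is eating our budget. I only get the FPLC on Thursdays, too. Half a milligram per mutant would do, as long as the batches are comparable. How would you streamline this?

I'd make your own protease and run the mutants in parallel, four to six per Thursday. One prep of His-tagged TEV, 3C or Ulp1, if one matches your site, should cover all twelve.

Drop pea to 1 L, which should give about 0.75 mg. Moss has no margin, so first test wild type in 1 L of rich autoinduction medium at 18 to 20 °C. Grow whenever shakers are free and freeze the pellets.

On Wednesday, lyse, batch bind to separate nickel columns and cleave in dialysis overnight. On Thursday, spin and gel filter, allowing about an hour each on a 24 mL column. Physcomitrella FtsZ1-2 and FtsZ2-1 can aggregate at neutral pH or in high salt, so if much moss protein pellets, test wild type in sodium-free 50 mM glycine pH 9.5, 50 to 150 mM KCl, 1 mM MgCl₂ and 5% glycerol from lysis onward.

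Reverse nickel and desalting could replace the FPLC, provided wild type retains its GTPase activity and assembly. Either way, include wild type in every batch.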